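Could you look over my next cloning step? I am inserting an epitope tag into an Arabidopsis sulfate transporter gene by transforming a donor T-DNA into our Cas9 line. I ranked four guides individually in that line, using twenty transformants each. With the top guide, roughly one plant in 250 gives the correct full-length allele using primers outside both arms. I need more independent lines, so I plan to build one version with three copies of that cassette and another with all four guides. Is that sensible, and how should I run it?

Yes, go ahead. Extra cassettes are a concern when a single guide already delivers a few percent precise knock-ins, because they can then reduce the yield while junction PCR still looks healthy. Your best guide delivers about 0.4%, measured with the right assay in the right Cas9 background. You have no efficient baseline to lose, and this is the kind of locus where more cassettes can help.

1. Build both versions as planned, keeping the donor and backbone unchanged. You can reuse the same U6 promoter, since repeating it does not appear to cause silencing.

2. Transform them into the same batch of Cas9 plants, with your current construct as the control. If you have space, include your second-ranked guide alone, since indel ranking does not perfectly predict knock-in yield.

3. Set the screen size at about 3/p, where p is the precise rate, for a 95% chance of at least one event. That is 750 transformants at your present rate, or 150 if a new construct reaches 2%. Collect enough seed for the lower rate, with more for several lines, and screen in batches.

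4. Measure indels in about twenty transformants per construct to see whether cutting has increased.

5. Find candidates by junction PCR, then confirm them with your outside primers and sequence the product. Keep the two tallies separate, and count only correct full-length alleles as successes.

6. Compare each construct's precise and remaining plant counts with the control's by Fisher's exact test. With only a handful of events the ranking will be uncertain, but every verified line is still useful to you.

Evidence on cassette number is limited and varies between labs, so let the control tell you whether you have gained anything. Then continue with whichever construct is supplying correct alleles until you have enough lines.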